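A biosensor can measure protease activity by following the loss of protein from its tip. In mild acid, uncut protein also leaches off in a tube, yet in a tiny drop this loss essentially stops, probably because escaped molecules linger and reattach. Whatever is released into a confined space can act back on its source.

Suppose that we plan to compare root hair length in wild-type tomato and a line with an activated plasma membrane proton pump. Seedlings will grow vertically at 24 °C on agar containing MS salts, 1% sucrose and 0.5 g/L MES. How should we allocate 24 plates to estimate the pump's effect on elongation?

The still agar corresponds to the drop, and exported protons to the lingering protein. Here, though, retention may mislead. In Arabidopsis, activated lines acidify this medium enough to shorten their own hairs, whereas with 10 mM MES their hairs exceed wild type's. If tomato behaves similarly, replication would only sharpen a false conclusion that the pump inhibits elongation.

Allocate six plates per genotype to 0.5 g/L MES and six to 10 mM (1.95 g/L anhydrous), all at pH 5.7. Image at one age, treat plates as replicates, and test the genotype-by-buffer interaction. A deficit that vanishes or reverses with stronger buffer would point to medium acidification.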